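A neurobiologist would naturally assume that stripes of a guidance protein strong enough to repel one kind of neuron are strong enough to test any other. Yet a second kind can seem to ignore them and still accumulate on stripes five times as concentrated. The lower dose probably signals too faintly to halt it.

Neuron labelling holds a similar trap. A dilute driver vector switches on fluorescence in the hippocampus, but that dilution can leave infected cerebellar cells dark, probably because their switch is harder to trip. They need much more driver. In both, a setting imported from a sensitive target turns "needs more" into "cannot".

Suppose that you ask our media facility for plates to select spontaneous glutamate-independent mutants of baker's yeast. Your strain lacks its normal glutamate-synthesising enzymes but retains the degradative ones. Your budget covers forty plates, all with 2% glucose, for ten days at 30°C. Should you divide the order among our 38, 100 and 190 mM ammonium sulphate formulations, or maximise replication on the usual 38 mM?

The imported setting here is 38 mM, which comfortably feeds yeast with its native enzymes. A mutant that relies on running a degradative reaction backwards resembles the less sensitive neurons, and might remain invisible at that level. Forty blank plates would then seem persuasive evidence against a bypass, while merely repeating one inadequate test. Standard agar fails in this way for *Bacillus subtilis* lacking glutamate synthase, where about fivefold more ammonium brings out suppressors. We cannot promise that outcome in yeast.

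We advise dividing the order, because an initially inefficient bypass may be selectable only with unusually abundant substrate. Use one plate of each formulation to confirm that the wild type tolerates it. On the rest, spread about 10⁷ washed mutant cells each, and compare counts over the full ten days. If ammonium limits recovery, the richer plates should yield more. Try the highest tolerated level before ordering a larger screen, and state the concentrations tested with any negative result.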